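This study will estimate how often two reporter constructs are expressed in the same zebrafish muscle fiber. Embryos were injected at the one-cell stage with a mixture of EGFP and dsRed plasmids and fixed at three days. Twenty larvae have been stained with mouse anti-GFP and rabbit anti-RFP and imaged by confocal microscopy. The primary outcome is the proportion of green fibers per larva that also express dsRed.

Scoring will begin only after larvae injected with each plasmid alone have undergone identical staining and imaging. Because some rabbit anti-RFP antibodies also detect EGFP, overlap alone cannot establish co-expression, however complete it appears.

The stain will be accepted if EGFP-only fibers, including the brightest, score red-negative while dsRed-only fibers remain detectable. Red-only fibers in co-injected larvae will not count as validation. If EGFP-only fibers show red signal that disappears when anti-RFP is withheld, we will replace that antibody, repeat the controls and stain fresh larvae before calculating the outcome.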